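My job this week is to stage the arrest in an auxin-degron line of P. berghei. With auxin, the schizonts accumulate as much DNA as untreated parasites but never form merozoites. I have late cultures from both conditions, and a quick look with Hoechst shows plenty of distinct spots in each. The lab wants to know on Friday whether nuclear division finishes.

Those spots cannot settle it, because separated chromosome sets may still share a nucleus until segmentation. I'll count nuclear bodies on Giemsa smears and Hoechst foci in matching aliquots, then compare the share of schizonts above ten with untreated parasites, stain by stain. Segmented controls should give similar counts both ways. If auxin leaves foci plentiful but Giemsa nuclei scarce, that suggests the last division failed. The evidence behind this reading is sparse, and Giemsa can undercount crowded nuclei, so I'll present both numbers and propose envelope imaging to confirm.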